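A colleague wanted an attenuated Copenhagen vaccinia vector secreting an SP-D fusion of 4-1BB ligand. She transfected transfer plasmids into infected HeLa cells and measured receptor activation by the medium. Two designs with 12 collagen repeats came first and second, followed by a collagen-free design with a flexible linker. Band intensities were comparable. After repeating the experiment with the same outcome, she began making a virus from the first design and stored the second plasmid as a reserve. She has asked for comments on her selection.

Expression from a plasmid in infected cells does not necessarily predict expression of the same cassette from the viral genome. SP-D fusions with collagen can lose enough yield in that move to finish well behind a collagen-free fusion. Her repeat confirms only the plasmid ranking, and her reserve could fail along with her first choice.

She should start the collagen-free linker virus immediately. Once both recombinants are sequenced and titred, she should infect HeLa cells side by side, holding multiplicity and harvest time constant. Each medium should be scored by the dilution factor that produces the same unsaturated response, with her earlier samples included to show whether the order has changed. A reducing immunoblot against the shared ligand will help separate low secretion from poor function. The final choice should be the recombinant with reproducibly greater activity per volume and replication matching empty vector.

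This behaviour is unexplained and known for only one fusion partner. Her screen remains a useful shortlist, but the selection needs the second virus.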